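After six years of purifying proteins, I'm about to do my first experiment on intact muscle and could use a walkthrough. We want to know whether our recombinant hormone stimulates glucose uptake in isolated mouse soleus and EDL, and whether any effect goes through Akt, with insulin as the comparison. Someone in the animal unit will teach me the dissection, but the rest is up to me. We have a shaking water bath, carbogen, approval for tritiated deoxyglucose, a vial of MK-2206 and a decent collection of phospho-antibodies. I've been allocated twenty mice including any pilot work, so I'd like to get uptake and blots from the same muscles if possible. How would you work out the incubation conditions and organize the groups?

I'd use paired muscles, with one leg as the other's control, and split each lysate between counting and blots.

Fast mice for four hours and dissect under terminal anesthesia, tendon to tendon, without stretching. Incubate each muscle at 30°C, gently shaking under continuous carbogen, in 2 mL Krebs-Henseleit bicarbonate buffer with 0.1% fatty acid-free, insulin-free BSA.

- Recover for 30 to 60 minutes with 2 mM pyruvate, 6 mM mannitol and either 10 µM MK-2206 or 0.1% DMSO.
- Stimulate for 20 minutes with vehicle, 60 nM insulin or hormone at about ten times its cellular EC50 (try 100 nM if unknown). Use low-endotoxin protein and match its buffer in controls.
- Transfer for exactly 10 minutes to the same treatments with 1 mM deoxyglucose (1.5 µCi/mL tritium) and 7 mM mannitol (0.3 µCi/mL carbon-14) to correct for extracellular space.
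- Rinse ice-cold, blot, trim tendons and snap-freeze.

If your approval excludes carbon-14, measure phosphorylated deoxyglucose by anion exchange instead.

Each mouse provides one pair per muscle type, so I'd allocate them in this order:

- Use three for basal versus insulin, looking for roughly twofold stimulation, often less in EDL. High basal uptake suggests damage or hypoxia.
- Use two for insulin with and without MK-2206, to confirm that uptake falls to about basal.
- Use six for vehicle versus hormone.
- Use six for MK-2206 alone versus MK-2206 plus hormone, or for another dose or duration if the hormone did nothing.
- Keep three for losses or more insulin pairs.

Weigh frozen, homogenize in 300 µL lysis buffer with protease and phosphatase inhibitors, and count 100 µL alongside medium samples. Blot the remainder, handled as radioactive, for Akt Ser473 and Thr308, TBC1D4 Thr642, AMPK Thr172 and their totals. A smaller paired hormone response under MK-2206 supports Akt dependence, so test that interaction directly.

Don't raise MK-2206 just to clear the Thr642 band, which in adipocytes can persist with Glut4 translocation fully blocked. That may not hold in muscle, so compare band and uptake in your inhibitor pilot.

Practice on surplus carcasses first, and request one sex at 8 to 10 weeks, since small muscles oxygenate better.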